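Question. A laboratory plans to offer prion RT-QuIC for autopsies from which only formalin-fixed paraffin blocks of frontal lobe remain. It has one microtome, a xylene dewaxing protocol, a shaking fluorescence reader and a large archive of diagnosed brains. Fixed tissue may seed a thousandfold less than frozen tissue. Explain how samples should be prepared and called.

Model answer. A weak specimen invites heavy loading. However, any test that amplifies traces can also amplify contaminants or fire spontaneously, so loading must be judged by its effect on negatives as well as positives.

For dewaxed brain at 10⁻² to 10⁻³, the chief danger is false diagnosis rather than inhibition. Negatives react at these concentrations in some laboratories, and nobody knows why others differ.

First exclude transfer on the microtome by using two new blades per block, one to remove the surface and one to sample. Recut suspect samples in this way, since chance reactions may vanish on repetition whereas carried-over prions can react again. Next, titrate strong and weak positives beside dozens of matched negatives. Make every call at the single dilution that separates them best, starting with 10⁻⁴ tissue (1:1,000 of a 10% homogenate), and verify that choice on independent known samples.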